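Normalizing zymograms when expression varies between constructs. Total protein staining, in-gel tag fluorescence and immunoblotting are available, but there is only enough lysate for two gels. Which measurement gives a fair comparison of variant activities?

Use in-gel tag fluorescence, imaged on the native gel before activity staining. Dividing each band's activity by its own fluorescence corrects for both expression and loading, whereas total protein only corrects loading.

On the first gel, run the variants beside four twofold dilutions of wild type. Compare each with the wild-type curve at matching fluorescence, since activity staining is rarely proportional. Keep exposures unsaturated. Include an untransfected lane, because any host enzyme running with your fusion adds activity without fluorescence, as mouse SOD1 can with SOD1-EGFP.

Use the second for a denaturing anti-tag immunoblot, staining the membrane for total protein first. This reveals cleavage and misfolded, nonfluorescent protein. If it disagrees with fluorescence, report activity per full-length protein too, because fluorescence alone can flatter a poorly folding variant.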